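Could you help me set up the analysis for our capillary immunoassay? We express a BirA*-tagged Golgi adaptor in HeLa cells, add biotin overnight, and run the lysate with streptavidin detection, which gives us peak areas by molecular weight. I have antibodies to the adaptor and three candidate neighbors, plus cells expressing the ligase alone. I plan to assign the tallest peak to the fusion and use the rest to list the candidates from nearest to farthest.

Identify the peaks with antibodies first, because the tallest need not be the fusion. In a capillary, as on a membrane, signal roughly equals local amount × proximity factor × ability to accept biotin. The fusion usually leads, but an adaptor that accepts biotin poorly can give a small peak while labeling its neighbors heavily.

Check whether any nearby ligase has labeled each of your four proteins well. Then run the same lysate in parallel capillaries with streptavidin and each antibody, using the ligase-only cells to establish background. A small fusion peak is acceptable if the construct reaches the Golgi and labels other proteins specifically.

For any candidate that is present but barely labeled, move BirA* onto it and repeat the run. If it now labels the adaptor strongly while its own tagged and untagged forms stay faint, it is probably a neighbor that takes up little biotin. If it labels itself well, consider tag position and abundance. Two negative directions settle nothing.

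Report which pairs have support in either direction, without converting areas into distances.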